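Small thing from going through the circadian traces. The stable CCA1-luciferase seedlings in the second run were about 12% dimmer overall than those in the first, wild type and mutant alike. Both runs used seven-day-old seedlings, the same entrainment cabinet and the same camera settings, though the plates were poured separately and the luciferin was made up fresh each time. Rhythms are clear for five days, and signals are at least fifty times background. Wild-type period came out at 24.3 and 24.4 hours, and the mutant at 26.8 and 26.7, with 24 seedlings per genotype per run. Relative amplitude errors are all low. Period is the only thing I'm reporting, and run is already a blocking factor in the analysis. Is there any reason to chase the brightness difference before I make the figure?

No, go ahead and make the figure. A 12% shift in both genotypes is ordinary variation between luciferin preparations or plate batches, and scaling a trace doesn't change its period. Your runs agree within 0.1 hours, against a genotype difference of about 2.4 hours, and the signal is far above background.

Plot individual seedling periods by genotype, with a different symbol for each run, and add means with 95% confidence intervals. If you also show traces, divide each by its own mean so the runs overlay, and say so in the legend.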